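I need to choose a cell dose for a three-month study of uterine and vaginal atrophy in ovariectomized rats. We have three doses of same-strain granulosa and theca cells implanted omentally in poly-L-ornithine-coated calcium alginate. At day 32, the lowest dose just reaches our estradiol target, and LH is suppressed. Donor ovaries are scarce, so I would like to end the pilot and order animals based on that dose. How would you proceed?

Let the pilot run to day 90 and measure estradiol every week before choosing. A dose that barely meets your target now could miss it later, because secretion from these capsules can taper from about day 40-60. LH would not necessarily warn you. It and FSH can stay suppressed, with unchanged progesterone, undamaged capsules, surviving cells and little fibrous tissue.

Only your own curves can settle this, as experience with calcium is inconsistent between labs. Uncoated subcutaneous beads can deliver for twelve weeks, and why coated omental capsules sometimes do worse is unknown.

Track the other three hormones alongside estradiol, using empty-capsule and ovary-intact rats as references. If estradiol is the only one to drop, look to the gel before blaming luteinization or adding cells. Check explants for calcification with von Kossa, and compare strontium with calcium at the same cell dose. Strontium can keep estradiol level and capsules free of visible mineral, although this is not well established.

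Then order animals for the lowest dose, in whichever gel, that stays on target throughout days 60-90.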